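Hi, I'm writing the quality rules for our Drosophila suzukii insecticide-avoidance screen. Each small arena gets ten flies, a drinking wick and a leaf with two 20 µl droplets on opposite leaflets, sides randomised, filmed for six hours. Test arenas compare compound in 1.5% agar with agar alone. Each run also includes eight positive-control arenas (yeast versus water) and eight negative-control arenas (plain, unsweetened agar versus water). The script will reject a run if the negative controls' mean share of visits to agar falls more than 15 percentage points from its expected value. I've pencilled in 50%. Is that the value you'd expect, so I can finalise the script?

Randomising sides cancels a preference for one leaflet or the brighter end of the arena, so position shouldn't move the mean from 50%. The wick should keep thirst from driving visits, and unsweetened agar offers essentially no food. If drinking and feeding were the only reasons to visit a droplet, an even split would be plausible.

But agar also makes the droplet a moist, firm surface that a fly can stand on and cut into. Female D. suzukii lay eggs in firm fruit and will lay in plain agar, whereas a free water droplet offers no comparable site. You haven't specified sex or mating status, but if mated females are present, six hours gives them plenty of time to inspect the gel, lay and return. With the wick already supplying water, they have little reason to visit the other droplet.

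The leaf and the long recording could add to the imbalance. Water can spread or run along the surface, while agar stays put, and as both dry, the water may vanish while the gel leaves a visitable patch. That could affect even an all-male group. I would therefore expect more than 50% of visits to go to agar, although these facts can't tell us how much more. If the normal share were 70%, for example, your rule would reject most healthy runs and could accept one in which the flies behaved indiscriminately.

Your test arenas have agar on both sides, so that comparison remains balanced. The yeast controls show that flies respond to an attractant, but can't supply the missing baseline.

Don't finalise 50% for agar versus water. Change the eight negative controls to plain agar versus plain agar, with one droplet randomly designated in advance as the mock treatment, and have the script score visits to that droplet. The control then matches your test arenas, and 50% is the expected value by symmetry.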